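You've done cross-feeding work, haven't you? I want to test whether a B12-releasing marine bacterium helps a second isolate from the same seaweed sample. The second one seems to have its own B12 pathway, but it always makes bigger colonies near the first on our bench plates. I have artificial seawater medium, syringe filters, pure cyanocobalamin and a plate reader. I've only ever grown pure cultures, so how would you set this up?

I haven't done bench work myself, but I'd compare the producer's spent medium with pure B12, which keeps everything in pure culture. Bacteria with their own pathway can still benefit from a free supply.

1. Grow the producer to early stationary phase in seawater medium with a defined carbon source and no B12 or yeast extract. Spin, filter at 0.2 µm and plate some filtrate to check sterility.
2. Pregrow the second isolate without B12, wash twice and inoculate at OD600 0.01.
3. Compare plain medium, B12 at 0.01, 0.1, 1 and 10 nM, filtrate, and filtrate plus 10 nM B12. Mix filtrate 1:1 with fresh medium, matching pH and topping up nutrients. Keep B12 away from light.
4. Run four wells each, plus blanks, at the temperature of your bench plates for two to three days. Compare lag, rate and yield across three independent cultures.

If B12 mimics the filtrate and combining them adds nothing, B12 is your likely explanation. Confirming it takes a B12 assay of the filtrate or, better, a producer mutant that can't make it. If filtrate helps beyond saturating B12, something else contributes, perhaps a siderophore or another vitamin. If neither helps, grow the pair across a 0.2 µm membrane, since the effect may need live cells.

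The benefit of a vitamin that cells can make sometimes vanishes at their optimal temperature. That may not apply to your isolate, but check with a cooler run before ruling out B12, especially if your reader runs warm.

For a quick preview, spot B12 beside the second isolate on your usual plates.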